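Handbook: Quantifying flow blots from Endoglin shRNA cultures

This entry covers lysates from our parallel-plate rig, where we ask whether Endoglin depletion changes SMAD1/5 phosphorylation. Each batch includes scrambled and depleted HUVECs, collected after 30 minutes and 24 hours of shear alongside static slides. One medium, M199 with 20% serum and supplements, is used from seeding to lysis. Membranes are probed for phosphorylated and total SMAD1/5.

1. Read the culture record. Starvation and low-serum flow can exaggerate the need for Endoglin by making BMP9 and BMP10 scarce. These cells never leave 20% serum, so that concern does not apply and routine analysis is appropriate.
2. Divide the phosphorylated signal by total SMAD1/5 to correct for the amount in each lane.
3. Compare depleted with scrambled cells at each time, since early and adapted responses can differ.
4. Report the differences across independent batches at face value, as Endoglin's contribution in cultured cells with ample ligand.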